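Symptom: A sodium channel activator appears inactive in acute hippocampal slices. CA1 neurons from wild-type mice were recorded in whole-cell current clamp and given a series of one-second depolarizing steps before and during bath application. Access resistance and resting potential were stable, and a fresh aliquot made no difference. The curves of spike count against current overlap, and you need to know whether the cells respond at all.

Overlapping curves can arise in responsive cells, probably because somatic current bypasses dendritic amplification of synaptic input. Retest with synaptic drive near threshold, where a few millivolts turn failures into spikes.

Hold the cell near −60 mV without synaptic blockers. Adjust Schaffer collateral stimulation until ten shocks at 1 Hz evoke four to six spikes. Apply the drug, repeat at exactly that intensity, and average the change in spike probability across cells. With Hm1a, expect a rise in both pyramidal cells and oriens interneurons, even though inhibition is intact.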